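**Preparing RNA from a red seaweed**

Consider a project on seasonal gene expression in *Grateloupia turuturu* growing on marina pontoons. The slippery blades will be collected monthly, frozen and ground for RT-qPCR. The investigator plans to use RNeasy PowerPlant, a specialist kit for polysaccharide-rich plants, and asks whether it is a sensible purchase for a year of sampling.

Precautions against polysaccharide can be counterproductive. In the agar producers *Gelidium vagum* and *Gracilariopsis longissima*, both the specialist kit and CTAB yield poorly, and ordinary guanidine lysis with a silica column is preferred. That preference does not cover red seaweeds as a whole.

The species here is *Grateloupia turuturu*, in which standard columns fail to deliver intact RNA, whereas the specialist kit supplies enough of it. The usual choice is therefore correct. The investigator should buy the PowerPlant kit, include a DNase treatment and use it throughout the year.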